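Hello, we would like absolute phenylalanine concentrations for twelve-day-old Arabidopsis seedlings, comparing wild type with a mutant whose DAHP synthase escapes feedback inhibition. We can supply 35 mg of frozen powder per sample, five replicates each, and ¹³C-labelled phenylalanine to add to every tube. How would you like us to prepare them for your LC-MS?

Ion suppression is the usual worry, but your labelled standard will correct for it. What catches our attention is a blocked control mechanism that lets reactive intermediates build up. A step intended for one purpose can act on such bystanders and create misleading products. Crystallographers meet this when a kinase, supplied to modify a peptide, probably modifies its linker too, and the linker is mistaken for the peptide in the map.

Your bystander is arogenate, which mild acidity turns into phenylalanine. Partitioning with plain water could overstate the mutant's concentration as much as sixfold, and the standard would not reveal the gain.

Please extract each sample for an hour on ice in 400 µL of 2:1 methanol:chloroform, then spin. Mix 175 µL of supernatant with 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Spin again, freeze-dry the upper phase, and take it up in 100 µL of 80% methanol with 1 mM NaOH. Since arogenate also becomes phenylalanine in our spectrometer, we will separate them by HILIC and count only the peak that coelutes with your standard.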